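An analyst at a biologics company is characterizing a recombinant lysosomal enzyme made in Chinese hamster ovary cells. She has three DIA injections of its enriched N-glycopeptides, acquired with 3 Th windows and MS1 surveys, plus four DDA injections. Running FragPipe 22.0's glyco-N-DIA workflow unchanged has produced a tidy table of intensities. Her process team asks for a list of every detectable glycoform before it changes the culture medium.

**1. Why might her table be an incomplete answer?**

Only glycans with UniMod identifiers pass from the DDA results into this workflow's library. The rest cannot be matched, even with more injections or an expanded glycan database. Something near half may be lost, although that estimate comes from sparse plasma evidence and may not transfer to her enzyme.

**2. How can she measure the gap?**

She should count unique peptide-glycan pairs before and after export and divide the second count by the first, both in total and for each composition. Compositions falling to zero should be compared with the builder's UniMod table. If any were dropped, her intensities describe only a subset.

**3. How should she obtain the fuller list?**

She should submit the DIA files straight to Byonic with MS1-based precursor assignment, two precursors per scan, and 10 ppm precursor and 20 ppm fragment tolerances. She should keep repeatedly detected hits at a 1% false discovery rate per run, checking Y ions and isotope assignments for critical glycoforms. DIA-Umpire would probably recover only a fraction, and MSFragger's DDA mode almost none.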